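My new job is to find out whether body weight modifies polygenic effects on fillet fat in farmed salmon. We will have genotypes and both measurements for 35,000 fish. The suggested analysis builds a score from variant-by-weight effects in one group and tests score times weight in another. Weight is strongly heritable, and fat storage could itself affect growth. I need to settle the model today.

If fat substantially modifies genetic effects on weight, that product contains fat itself and gives false positives. I'll multiply by weight's additive polygenic score, training all scores in separate fish:

fat ~ S_add + weight + S_int + S_int×S_weight + covariates

Here S_add and S_int are fat's additive and interaction scores. I'll also rescan and test with the traits exchanged, correcting for both tests. One significant direction could just reflect unequal power, so I'll name a modifier only if simulations on our genotypes give about 5% false positives and useful power each way.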